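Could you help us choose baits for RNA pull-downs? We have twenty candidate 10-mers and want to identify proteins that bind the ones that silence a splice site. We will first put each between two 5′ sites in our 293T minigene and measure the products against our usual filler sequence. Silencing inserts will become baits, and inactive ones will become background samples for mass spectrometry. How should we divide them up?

Your protein comparison depends on those assignments. Even published fillers can suppress the proximal site in 293T cells, which could put real silencers among your background samples.

Run six to nine unrelated 10-mer controls, screened against exonic enhancers, silencers and conserved intronic motifs, beside the candidates in triplicate. Calculate distal / (distal + proximal). This exposes baseline disagreement, though more accurate assignments remain unproven.

Choose baits that exceed the controls' average (t test, p < 0.01), stand outside their spread and beat the most suppressive control. Take background sequences from near the panel's center, and set borderline candidates aside.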